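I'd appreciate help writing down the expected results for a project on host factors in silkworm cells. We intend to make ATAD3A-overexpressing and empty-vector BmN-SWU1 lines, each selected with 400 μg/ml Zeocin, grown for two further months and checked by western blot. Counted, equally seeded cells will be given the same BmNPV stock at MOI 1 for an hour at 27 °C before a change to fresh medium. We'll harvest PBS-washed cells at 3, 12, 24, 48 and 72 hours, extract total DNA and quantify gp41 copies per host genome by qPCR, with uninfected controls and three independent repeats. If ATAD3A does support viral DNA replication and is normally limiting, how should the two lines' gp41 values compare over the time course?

The reagent most likely to do something beyond its job here is Zeocin. It cleaves DNA, and the resistance protein may not sequester all of it, so resistant cells can retain some DNA damage signalling, which baculoviruses exploit during replication. To create or conceal an ATAD3A effect, though, that damage would have to differ substantially between your lines. Both have the same resistance marker, dose and two months of growth, so it should mostly be a shared background. Omitting the drug from both for the infection experiment is sufficient.

The medium change and PBS wash also affect what you count. They remove free virus but leave bound and internalized inoculum, whose DNA will amplify. At MOI 1, that sets your early baseline but soon becomes small beside replication of a hundredfold or more. Washing also discards budded virus and some detached cells late in infection, so your measure is cell-associated viral DNA. Normalizing to host genomes largely corrects for cell loss, although the 72-hour value will be the least clean. The one-hour adsorption at 27 °C suits these cells, and total DNA extraction treats both lines alike.

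If ATAD3A is limiting for viral DNA replication, you should expect low, similar gp41 values in both lines at 3 hours, reflecting input before replication begins. By 12 hours both should be rising, with the overexpressing line starting to pull ahead. Its advantage should be clearest at around 24 to 48 hours. At 72 hours it will probably remain higher, although the gap may narrow as both approach a plateau. Uninfected controls should show no specific signal. Because MOI 1 initially infects only about 63% of cells, later values also include secondary infection, so equal 3-hour values followed by separation at 12 to 24 hours would best support an effect on replication itself.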